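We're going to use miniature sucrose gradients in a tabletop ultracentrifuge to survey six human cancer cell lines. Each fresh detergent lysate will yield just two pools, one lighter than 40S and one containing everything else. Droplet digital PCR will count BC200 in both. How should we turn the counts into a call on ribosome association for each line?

Those counts would make BC200 look free even where it associates with ribosomes, because it sediments apart from them without fixation. Formaldehyde moves it progressively into heavier fractions up to 2%, far more than people normally add.

Try 0, 0.5, 1 and 2% on intact cells. Among doses that still lyse efficiently, pick the lowest that nearly maximizes heavy-pool BC200 without shifting an unrelated, equally plentiful cytoplasmic small RNA. Tolerate the loss of peak sharpness. Report heavy counts over total counts as comigration, and verify positive calls by tagged-RNA pull-down from unfixed cells.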